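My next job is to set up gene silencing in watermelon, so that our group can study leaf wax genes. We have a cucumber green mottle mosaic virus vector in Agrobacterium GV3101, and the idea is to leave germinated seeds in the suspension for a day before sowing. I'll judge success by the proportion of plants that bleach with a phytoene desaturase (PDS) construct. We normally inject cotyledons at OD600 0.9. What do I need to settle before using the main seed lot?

Density comes first, because I can't assume that an injection density suits seeds. In bottle gourd soaked for a day with this strain and vector, more bacteria give less silencing: around a quarter of seedlings bleach at OD600 1.0, whereas around nine tenths do at 0.4. Watermelon does show silencing after a soak at 0.4, but there is no figure for how often, and its best density is still an open question. I need a small comparison before I commit.

1. I'll peel the seeds. The case that watermelon needs this is only anecdotal, so I'll keep an extra batch unpeeled and soak it with PDS at 0.4. If the matching peeled batch bleaches more often, peeling is helping.
2. I'll germinate the seeds until their radicles reach 1–4 cm.
3. I'll make PDS suspensions at OD600 0.2, 0.4 and 1.0 in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone, and prepare an empty-vector control too.
4. Each density gets about 30 seeds, in 9 cm dishes holding about 40 ml, with part of each radicle above the liquid.
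5. The dishes will stay dark at 20–23°C for 24 hours, after which I'll blot and sow.
6. Three weeks from sowing, I'll count the survivors and the bleached plants, and divide both by the number of seeds treated. Dividing by survivors would flatter a treatment that killed many seedlings.

If bleaching is scarce everywhere, I'll check the inoculum before going further, since the seeds will already have been peeled. If it is plentiful at all three densities, I'll keep to 0.4. If the densities differ, the wax gene constructs will go in at whichever yields the most bleached plants per seed. The main seed lot stays in its packet until I have that count.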